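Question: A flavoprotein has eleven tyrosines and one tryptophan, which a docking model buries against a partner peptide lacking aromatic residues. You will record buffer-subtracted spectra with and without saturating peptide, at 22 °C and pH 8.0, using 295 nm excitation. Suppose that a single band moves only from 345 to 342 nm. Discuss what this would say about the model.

Model answer: The test treats a whole protein's emission as a report from one spot. Wherever unrelated light overlaps a reporter's, the total can misrepresent how the reporter changes. Voltage imaging of brain slices may suffer in this way, with dimming tissue fluorescence blamed on the indicator.

Here the unrelated light could come from tyrosines, which sometimes ionize near pH 8. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so it could hold the peak there while the tryptophan becomes buried. A correct model would be discarded.

The result is therefore inconclusive, since a single band needn't mean a single emitter. Measure a matched tryptophan-free variant, with and without peptide. Should it emit, install 7-azatryptophan, check that binding survives, and repeat with excitation at 310 nm.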